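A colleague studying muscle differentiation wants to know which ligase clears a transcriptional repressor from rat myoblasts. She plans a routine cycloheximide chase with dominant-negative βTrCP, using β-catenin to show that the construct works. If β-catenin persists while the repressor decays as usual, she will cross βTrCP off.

Her control cannot justify that last step. With HIV-1 Vpu, the construct rescues one βTrCP-dependent target while missing another, and myoblast substrates are not guaranteed to be exempt. She should add separate chases with MLN4924 and dominant-negative Cullin1. If either stabilizes the repressor, she should delete both βTrCP paralogs and re-express each alone, since their contributions can differ. Decay that largely stops after deletion and resumes on re-expression shows a requirement. I would approve the chase with those two arms added and βTrCP retained as a candidate.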